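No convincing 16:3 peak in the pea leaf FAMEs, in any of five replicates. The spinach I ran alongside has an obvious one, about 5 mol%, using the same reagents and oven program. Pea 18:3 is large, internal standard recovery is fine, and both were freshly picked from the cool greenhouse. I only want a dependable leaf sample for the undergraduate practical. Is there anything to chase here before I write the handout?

There's nothing to chase, because pea isn't expected to have appreciable 16:3. It is a classic "18:3 plant", making its chloroplast galactolipids almost entirely from precursors assembled in the endoplasmic reticulum. Spinach is a "16:3 plant" and also uses the chloroplast's own pathway, which puts 16:3 into MGDG. About 5 mol% is reasonable for spinach, and that peak, together with your good recovery and large pea 18:3, shows the method is working.

For a single dependable sample, I'd use spinach if you want students to see 16:3. Fresh supermarket baby leaves are a convenient backup, provided you run one beforehand. Pea is just as good for a simple fatty acid profile and gives plenty of leaf two to three weeks after sowing. If you have the GC time, give each pair both species, since the contrast makes a good exercise. Arabidopsis is another option, with a larger 16:3 peak of roughly 10 to 15 mol%.

Keep the protocol and oven program you've just used, and have students put freshly cut green leaf straight into the reagent, since damaged or thawing tissue loses polyunsaturated fatty acids. Include one reagent blank per class, and save today's traces as reference chromatograms in case a run fails. A labelled spinach trace is particularly useful because common FAME standard mixtures lack 16:3. Students may also find a small peak after 16:0 in both species, which is usually trans-16:1 from chloroplast phosphatidylglycerol and shouldn't be mistaken for 16:3.

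For the handout, you could write: "Both leaves are rich in 18:3. Spinach also contains 16:3, whereas pea has little or none, because the two species use different routes to build their chloroplast lipids." Ask students to record the pea 16:3 as "not detected", and to explain how the spinach sample rules out a technical failure.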